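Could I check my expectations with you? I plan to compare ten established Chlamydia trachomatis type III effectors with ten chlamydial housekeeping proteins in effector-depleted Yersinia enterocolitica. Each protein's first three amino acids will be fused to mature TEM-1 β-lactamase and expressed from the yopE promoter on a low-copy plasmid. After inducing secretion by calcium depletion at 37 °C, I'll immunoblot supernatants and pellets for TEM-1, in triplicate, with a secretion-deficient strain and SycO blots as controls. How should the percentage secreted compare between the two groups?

The type III machinery recognises a signal spread over roughly the first 10 to 20 residues of a substrate, typically a disordered stretch with a biased composition. Mature TEM-1 has no export signal, so everything depends on the piece you attach. Is yours long enough? Twenty residues often suffices, but three gives you just the starting methionine and two others. Nearly all of what the machinery encounters will be TEM-1's own N-terminus, which is identical in every construct.

So I'd expect both groups to sit near zero percent secreted, with no meaningful difference. TEM-1 should be in the pellets, and the supernatants should resemble those of the secretion-deficient strain. The first codons may alter expression, but that won't supply a signal. Your SycO blots will reveal lysis, though they can't expose these false negatives.

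I'd rebuild with at least the first 20 residues, and include a comparable YopE fusion as a positive control and TEM-1 alone as a negative. Then many of the effectors should separate clearly from the housekeeping proteins.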